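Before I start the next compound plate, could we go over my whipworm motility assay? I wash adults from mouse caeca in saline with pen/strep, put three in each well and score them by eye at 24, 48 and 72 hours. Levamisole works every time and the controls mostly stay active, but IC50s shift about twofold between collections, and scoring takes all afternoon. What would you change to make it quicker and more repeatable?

I'd replace scoring by eye with short videos and normalise each well to its own baseline. A twofold IC50 shift between collections is ordinary for adult worms, so expect to gain more in time than in precision.

1. Film the plate for 30 to 60 seconds with a fixed camera and diffuse backlighting, then measure movement by frame differencing in Fiji. Keep it at 37 °C with a consistent settling time, because cooling slows the worms.
2. Use one worm per well if they tangle, with six to eight wells per concentration. Otherwise, keep three and run triplicates.
3. Collect on the same day after infection, around day 35 for T. muris, and wash in warm RPMI. Allow two hours' recovery, discard damaged worms and record the baseline.
4. Spread each mouse's worms across treatments, balancing the sexes.
5. Match DMSO throughout at 0.5% or less, fill the edge wells with saline and include killed worms to define zero.
6. Run a levamisole curve with each collection and report relative potency alongside IC50.
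7. Choose one endpoint, usually 48 hours, keeping 72 for slow compounds.

Score the first plate both ways to check agreement. If filming is impractical, use a blinded 0 to 3 scale at one time point, screen at a single concentration and titrate only the hits.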